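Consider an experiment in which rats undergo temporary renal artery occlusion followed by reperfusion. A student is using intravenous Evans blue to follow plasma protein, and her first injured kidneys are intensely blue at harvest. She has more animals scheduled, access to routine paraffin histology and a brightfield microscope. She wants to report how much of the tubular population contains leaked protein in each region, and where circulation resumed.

**Question 1. Which signal should she use to locate the leak, and why?**

She should use albumin immunostaining. In thin paraffin sections, escaped Evans blue can be invisible while blood inside vessels remains blue, even without a counterstain. Counting blue tubules could therefore miss nearly all the leak. A short light path and dye loss during processing are possible but untested causes. Because support is limited and qualitative, she should check whether albumin-positive tubules look colorless in the next, unstained section.

**Question 2. How should she produce and score the slides?**

She injects dye about five minutes before clamp release and also injects nonischemic controls. At harvest she weighs, halves and photographs each kidney, then computes 100 × kidney weight / body weight.

Following retrieval and an endogenous peroxidase quench, she applies rabbit monoclonal anti-albumin (1:1000 in 10% goat serum, overnight, 4 °C), peroxidase-linked secondary (1:400, 50 minutes), diaminobenzidine or DAB (five minutes) and hematoxylin (one minute). She adjusts retrieval and dilution until control kidneys stain lightly, in vessels and small droplets only.

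Disregarding those two patterns, she records the percentage of tubules with brown lumens or diffuse cytoplasmic staining in every zone, including the corticomedullary boundary. High scores should accompany blue parenchyma and heavier kidneys. No-primary and DAB-only slides of injured tissue reveal false signal from red cells and heme casts.

**Question 3. What does the dye show under the microscope, and what remains unknown?**

It traces blood entry on an adjacent unstained section. Blue red cells arrived during reperfusion, whereas undyed ones were there beforehand. Swollen vessels crowded with blue cells suggest trapping. Glomeruli and capillaries lacking dye suggest that flow never returned, which tells her nothing about their barrier. Neither slide establishes when the albumin escaped or whether it came through glomerular or peritubular capillaries.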